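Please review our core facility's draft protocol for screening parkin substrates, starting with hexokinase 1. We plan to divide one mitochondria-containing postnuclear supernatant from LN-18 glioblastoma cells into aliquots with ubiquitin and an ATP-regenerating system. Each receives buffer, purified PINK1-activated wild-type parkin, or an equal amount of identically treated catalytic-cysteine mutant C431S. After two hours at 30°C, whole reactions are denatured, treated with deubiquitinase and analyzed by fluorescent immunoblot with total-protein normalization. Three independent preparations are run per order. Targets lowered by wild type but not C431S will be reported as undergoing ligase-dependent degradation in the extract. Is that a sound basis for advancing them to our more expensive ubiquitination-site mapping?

The main concern is whether hexokinase 1 could disappear from its band without being destroyed. It could be released from mitochondria or become insoluble, but you denature whole reactions, so no fraction is discarded. It could also shift into a ubiquitinated smear or have its epitope masked, but the deubiquitinase step is there to return that material to the parent band, assuming the usual dilution or quenching of denaturant. Phosphorylated chains can resist some deubiquitinases, although any target retained in such conjugates would still be a good candidate for site mapping.

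Background proteolysis over two hours should affect all aliquots of the same supernatant alike. Carried-over PINK1, contaminants and noncatalytic effects of parkin binding are matched by the identically treated C431S protein. Differences in synthesis are implausible in an extract without nuclei or translation supplements, and the added parkin contributes equally to total protein in the decisive comparison of wild type with mutant. Three independent preparations guard against one unusual lysate.

Parkin could lower a protein indirectly, for example by destroying a stabilizing partner. However, your wording claims only ligase dependence in the extract, and mapping is a reasonable next test of whether the target itself is modified. You may also miss substrates that are ubiquitinated without being degraded, which limits the screen's coverage but does not undermine its hits.

The risk of wasting mapping effort on an artifact looks low. This is a sound basis for advancing targets, so go ahead as drafted.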